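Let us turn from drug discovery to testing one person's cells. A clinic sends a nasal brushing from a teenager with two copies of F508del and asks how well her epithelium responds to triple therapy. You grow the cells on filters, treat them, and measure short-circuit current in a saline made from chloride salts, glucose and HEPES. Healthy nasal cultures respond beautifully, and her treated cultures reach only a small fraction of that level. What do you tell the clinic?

You should first tell them that you need another recording, because your bath contained no phosphate. Corrected F508del channels deliver less current without it, whereas normal channels seem indifferent. Your numerator has probably shrunk while your denominator stayed put. With lumacaftor, expect to lose over half the signal, and expect some loss with triple therapy as well. Sodium-coupled phosphate uptake may help the mutant channel open, although that mechanism is unproven.

So give both chambers 1.24 mM dibasic and 2.4 mM monobasic potassium phosphate, take out the corresponding 4.9 mM KCl, and set pH 7.4 at 37°C. Leave sodium on the apical side, or the benefit disappears, and block sodium channels with amiloride. Record treated, vehicle and healthy cultures alike. Measure what CFTRinh-172 removes, since triple therapy produces current even before forskolin, and express it as a percentage of the healthy value.

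The evidence here is narrow, and its meaning for patients is unknown. Check her cells directly, using paired filters with and without phosphate at equal potassium, chloride and pH.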